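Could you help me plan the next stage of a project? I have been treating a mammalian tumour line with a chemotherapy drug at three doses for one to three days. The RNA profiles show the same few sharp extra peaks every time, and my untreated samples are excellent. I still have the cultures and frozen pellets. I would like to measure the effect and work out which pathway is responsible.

Test those cultures and pellets for Mycoplasma by PCR before doing any pathway work. Chemotherapy usually gives diffuse rRNA fragments in clean cells, and infection can substitute sharp ones. Your repeats may simply share an infected stock, which excellent controls do not exclude. Going straight to inhibitors could mean dissecting an effect of contamination.

If the result is positive, repeat your series with clean cells, or cure and retest yours. Extract controls alongside. A change to smearing points to infection. If bands persist in clean cells, specific cleavage deserves study, with apoptosis and antiviral responses among the possibilities.

Then check fragment origin by northern blotting for both ends of 28S. Bacterial rRNAs near 1.5 and 2.9 kilobases can resemble fragments, though even host fragments may depend on infection.

To measure disruption, divide total abnormal area, including smear, by the sum of the 28S and 18S areas. Use consistent boundaries, normalize to matched controls and report unscorable samples. Confirm death through counts below starting numbers, failed drug-free regrowth and increased sub-G1 DNA.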